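Orange carotenoid pigment can cling to a photosynthetic complex through two sucrose gradients. If the normal complex carries more of it than a mutant does, the mutant seems to have lost a built-in pigment. Another gentle gradient tests whether the difference lasts.

Marine algae set a similar trap. Grow them in selenite, rinse them in saline, and some stays on the outside, to be extracted and reported as internal. Both methods mistake what a thing carries for what it contains.

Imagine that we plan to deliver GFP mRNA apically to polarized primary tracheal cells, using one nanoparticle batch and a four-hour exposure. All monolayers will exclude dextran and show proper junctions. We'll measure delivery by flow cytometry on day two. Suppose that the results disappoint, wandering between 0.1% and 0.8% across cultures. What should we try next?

Well, we too would be harvesting the carrier with its load. For the complex or the alga, read the monolayer. For the clinging material, read unpolarized cells on top. If their numbers vary, they could produce both the scatter and much of the signal, and more replicates would only sharpen an overestimate. That's a suspicion, and we can test it.

Sealed, well-formed sheets can still bear such cells, so fix the next cultures on their membranes and collect confocal stacks at one-micrometre steps. Don't simply count whatever is uppermost. Turn each positive sideways in orthogonal views, and record separately those joined into the junctional belt and those above it.

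Why not just wash harder? Because a living epithelium can expel a cell after entry, and you might rinse away your successes. Before you call overlying positives spurious, count overlying cells on unexposed inserts, look at earlier times, and search the apical washes for shed positives.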